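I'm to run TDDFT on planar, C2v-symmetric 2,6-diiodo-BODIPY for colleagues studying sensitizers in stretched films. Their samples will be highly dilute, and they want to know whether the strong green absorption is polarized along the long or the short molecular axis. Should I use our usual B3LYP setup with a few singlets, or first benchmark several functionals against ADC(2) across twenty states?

Aggregation is the obvious concern in a film, but high dilution makes a single molecule a fair model. More interesting is that I'd be trusting a method known to be good for only some of the states. That causes trouble when the answer depends on the others. In crossing dynamics it does: the ππ* states get their strong spin–orbit coupling from high iodine lone-pair charge-transfer states, which B3LYP sets over 1 eV too low. Those and the C–I σ* states would need benchmarking and including.

They will be misplaced in my calculation as well. However, I'm only asked for an axis. In C2v, an allowed transition's direction is fixed by its symmetry, and moving dark states up or down can't rotate it. The larger benchmark would return the same assignment. I'll use B3LYP, identify the intense low ππ* transition, and report the direction of its transition dipole.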